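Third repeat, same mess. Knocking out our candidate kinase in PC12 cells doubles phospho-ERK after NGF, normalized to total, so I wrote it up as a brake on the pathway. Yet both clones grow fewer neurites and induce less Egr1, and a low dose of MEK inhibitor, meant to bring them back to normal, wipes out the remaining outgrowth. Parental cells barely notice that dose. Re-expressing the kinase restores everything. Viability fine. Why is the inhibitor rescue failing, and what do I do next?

Your kinase probably promotes ERK output, so the inhibitor is worsening a deficit. Fewer neurites, less Egr1 and drug hypersensitivity all agree. Phospho-ERK likely rises because weak output induces less negative feedback. I'd withdraw the brake interpretation.

Run an NGF time course (0, 5, 15, 60 and 180 minutes) in parental, knockout and rescued cells. Blot phospho-MEK, phospho-ERK, phospho-RSK and DUSP6, and stain for ERK localization. Check total ERK against a loading control, since a drop would inflate your ratio.

High phospho-ERK with low phospho-RSK suggests poor substrate coupling. Normal RSK phosphorylation with little nuclear ERK points to nuclear entry, while an early peak that collapses means the sustained signal needed for differentiation is missing. If all look normal, test for a parallel input into Egr1 transcription. Include a kinase-dead rescue to see whether catalysis matters.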